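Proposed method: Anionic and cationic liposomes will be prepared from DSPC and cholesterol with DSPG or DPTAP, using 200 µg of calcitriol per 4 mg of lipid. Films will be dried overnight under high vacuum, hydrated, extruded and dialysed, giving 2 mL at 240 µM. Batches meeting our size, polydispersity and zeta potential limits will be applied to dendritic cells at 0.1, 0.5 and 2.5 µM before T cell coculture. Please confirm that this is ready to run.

Review: Residual solvent, the customary objection to film methods, is dealt with by the overnight vacuum. My reservation is that every acceptance test describes the container, while the experiment depends on its contents. A minor ingredient can fail to incorporate and disappear during purification with almost no effect on the particles' physical properties. Such tests then pass full and nearly empty batches alike.

Here that ingredient is calcitriol, which is probably squeezed out by DSPC's closely packed saturated chains and removed during extrusion or dialysis. The stated 240 µM assumes no loss. Both arms would fall far below their labelled doses, and their agreement would make a weak T cell response look like a real limit of liposomal treatment.

Expect these liposomes to retain about 2% of the drug with either charged lipid. The stock would be near 5 µM, so a true top dose would take up half the culture volume. Please revise before starting. As nothing in the proposal requires a rigid membrane, replace DSPC with DOPC, which gives about 60% retention, or 145 µM, with little effect on size or zeta potential. Those percentages rest on limited evidence, so add drug content to the acceptance tests. Assay calcitriol and lipid by reversed-phase chromatography before extrusion and after dialysis, correct for volume, and calculate the three doses separately for every batch.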